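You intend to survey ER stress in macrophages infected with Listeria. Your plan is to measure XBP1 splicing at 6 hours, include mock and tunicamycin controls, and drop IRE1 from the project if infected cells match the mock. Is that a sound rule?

That rule could discard a responding sensor. In Salmonella-infected epithelial cells, IRE1 can be phosphorylated and signal to JNK without extra splicing. Results vary by lab, and in your macrophages this is only a risk, so check directly. Save lysates from 1 hour onward, blot for phospho-IRE1 and total IRE1, and compare their ratio with mock, independently of splicing. If only phosphorylation increases, keep IRE1 in the project and verify the band by knockdown. Report no detectable activation only when both readouts stay flat and the controls work.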